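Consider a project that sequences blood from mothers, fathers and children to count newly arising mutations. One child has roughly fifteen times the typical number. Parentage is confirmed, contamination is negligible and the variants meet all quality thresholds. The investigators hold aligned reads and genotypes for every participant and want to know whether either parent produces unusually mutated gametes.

**1. How could this count arise with normal gametes?**

One parent's blood may consist largely of a clone lacking part of a chromosome. The germline still transmits that part, so the child's inherited alleles seem to come from nowhere. Quality thresholds miss this because the child is truly heterozygous and the parent's surviving copy can supply enough reads.

**2. What should the investigators examine before anything else?**

They should examine the positions of the calls. Increased mutation spreads them throughout the genome, while a parental deletion confines the surplus to one place. There, they should compare each parent's proportion of heterozygous genotypes with that of other participants. A deficit in one parent, together with rare reads showing the supposedly new alleles, points to loss in that parent's blood.

**3. If they find that pattern, how do they answer their original question?**

They set the region aside and judge the remaining count against parental ages. An ordinary value, usually around 60–70, provides no evidence that either germline is unusual.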